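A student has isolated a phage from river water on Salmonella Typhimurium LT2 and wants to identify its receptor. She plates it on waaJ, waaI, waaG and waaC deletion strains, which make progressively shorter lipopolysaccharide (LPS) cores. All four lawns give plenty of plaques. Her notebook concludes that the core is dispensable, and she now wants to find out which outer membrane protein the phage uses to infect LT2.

Her panel could look like this even if infection of LT2 strictly required a core sugar. O-antigen is attached near the end of the core, so all four deletions remove it too. This uncovers outer membrane proteins, one of which may offer an entry route that is closed in wild type. She needs to change the core while keeping the O-antigen.

1. Delete waaB, which adds the branch galactose Gal II, and prepare a complemented strain. This is the decisive addition to the panel.
2. Compare the mutant's LPS with wild type on a silver-stained gel. The O-antigen ladders should look alike, because a thinner coat could reopen the protein route.
3. Make a ΔwaaL control, which is rough (lacking O-antigen) but has a complete core.
4. Calculate efficiency of plating as mutant titre divided by reference titre. Use wild type as the reference for smooth strains and ΔwaaL for truncations.
5. Measure adsorption on every strain, including those that plaque. Start with 0.01 phage per cell for 20 minutes, adjusting from a wild-type time course. Pellet the cells and calculate the adsorbed fraction as 1 − (supernatant titre / cell-free control titre).

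If smooth ΔwaaB resists infection and complementation restores it, the wild-type route needs Gal II, however well the truncations plaque. If it remains sensitive, only Gal II is shown to be dispensable, and the main chain remains unresolved. A truncation that plaques normally but adsorbs poorly suggests that the core aids attachment to rough cells without being essential there.

To check binding, preincubate the phage with purified LPS. If it binds Gal II, wild-type and complemented LPS should block adsorption, while ΔwaaB LPS should not. How often phages switch routes is unknown, so she should check hers by deleting candidate proteins in both smooth and rough backgrounds.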